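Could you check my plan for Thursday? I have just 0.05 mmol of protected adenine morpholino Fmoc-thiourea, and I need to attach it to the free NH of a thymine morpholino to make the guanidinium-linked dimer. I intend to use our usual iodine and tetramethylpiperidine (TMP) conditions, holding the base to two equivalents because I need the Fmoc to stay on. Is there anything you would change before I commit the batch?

Yes, use N-ethylmorpholine as your base, and use much more of it. Even at two equivalents, TMP will divert your scarce monomer. Its crowded NH still attacks the carbodiimide when the partner is a morpholino amine, making TMP adducts the leading side products. Tertiary N-ethylmorpholine cannot trap it that way, and a large excess lifts the yield while preserving Fmoc.

Begin with 0.055 mmol of amine in 1–2 mL of dry dichloromethane. Add 0.06 mmol of iodine, then 0.5–1 mmol of N-ethylmorpholine, then your thiourea. Stir at room temperature and confirm the dimer by mass.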